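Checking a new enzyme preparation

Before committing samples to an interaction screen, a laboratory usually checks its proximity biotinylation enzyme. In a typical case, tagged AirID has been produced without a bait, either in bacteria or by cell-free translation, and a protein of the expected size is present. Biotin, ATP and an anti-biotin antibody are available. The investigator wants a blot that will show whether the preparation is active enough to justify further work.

Give AirID another protein to label, and read the blot at that protein's size. BioID and TurboID visibly label themselves, but active unfused AirID gives no detectable band at its own position, about 35 kDa plus tags. An enzyme-only reaction therefore makes good and dead preparations look alike. AirID–bait fusions, however, can become labelled.

First locate the enzyme with an antibody against its tag. Then incubate it with biotin, ATP and a protein of a different size carrying the BirA acceptor peptide, AviTag. Substrate labelling above a no-enzyme control establishes catalysis.

Because wild-type BirA also passes that test, check proximity labelling separately. Mix an AirID–bait fusion with a known partner for one hour at 26 °C, add 500 nM biotin and incubate for three hours. The partner should be labelled, while controls using unfused AirID or a non-interacting protein stay near background.

If only the acceptor is labelled, examine binding, fusion orientation and lysine accessibility. If neither target is labelled despite good expression, suspect the enzyme, biotin or ATP.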